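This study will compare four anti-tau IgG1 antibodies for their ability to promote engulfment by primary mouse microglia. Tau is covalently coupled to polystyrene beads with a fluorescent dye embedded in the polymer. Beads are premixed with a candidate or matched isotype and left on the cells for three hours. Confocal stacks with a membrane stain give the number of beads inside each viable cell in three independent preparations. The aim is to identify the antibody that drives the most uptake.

The choice of score depends on whether cells can destroy the thing being counted. When microglia take up free insoluble tau for hours and are then immunostained, the signal is uptake minus degradation. An antibody that promotes lysosomal clearance can then make cells dimmer, and a brightness ranking can mislead. In this study the counted object is a polystyrene bead with its dye inside the polymer. Digestion of the tau coat leaves the bead countable, so more internal beads means more uptake, and the conventional analysis applies.

1. We will count beads wholly enclosed by the cell outline and exclude those attached to the surface.
2. We will calculate internal beads per viable cell for each well, then average replicate wells.
3. Within each preparation, we will divide each candidate's mean by the isotype mean at the same concentration.
4. We will rank candidates from highest ratio to lowest and show the spread across preparations.

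The leading antibody will be reported as the strongest promoter of bead engulfment. No conclusion about tau degradation will be drawn.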